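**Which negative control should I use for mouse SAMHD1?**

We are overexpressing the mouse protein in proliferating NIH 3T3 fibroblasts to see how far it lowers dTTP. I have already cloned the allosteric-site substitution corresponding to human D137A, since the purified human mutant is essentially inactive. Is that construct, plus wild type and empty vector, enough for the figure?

**Best answer:** Add the mouse equivalent of the catalytic mutant D207N, locating the residue by alignment, and use that as your null at equal expression. Human D137A can lower cellular dNTPs when overexpressed despite looking dead after purification, because disabling normal activation need not eliminate catalysis. Allow for your allosteric mutant landing between vector and wild type. Results differ across labs, and the mouse enzyme may differ too, so run all four side by side and check that the catalytic mutant really matches vector.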